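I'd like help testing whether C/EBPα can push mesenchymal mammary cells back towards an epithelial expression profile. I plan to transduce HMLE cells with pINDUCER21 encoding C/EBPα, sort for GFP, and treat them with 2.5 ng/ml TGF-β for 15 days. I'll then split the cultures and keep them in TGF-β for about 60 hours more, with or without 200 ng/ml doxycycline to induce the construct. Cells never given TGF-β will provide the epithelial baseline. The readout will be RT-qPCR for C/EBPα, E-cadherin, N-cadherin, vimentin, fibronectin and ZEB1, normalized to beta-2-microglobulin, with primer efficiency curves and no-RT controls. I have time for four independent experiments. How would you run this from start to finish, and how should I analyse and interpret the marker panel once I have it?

Let's start with what the comparison has to isolate. Both arms share fifteen days of TGF-β and stay in it, so spontaneous reversion cannot explain a difference between them. They do differ in doxycycline, which can inhibit mitochondrial translation and shift gene expression. To fool us, it would need to move several markers coherently towards an epithelial state. Such effects mostly arise at micrograms per millilitre, so 200 ng/ml for 60 hours is unlikely to do that. An empty-vector line with and without doxycycline would confirm this cheaply.

We also need beta-2-microglobulin to hold steady. A drift of one cycle would shift every marker twofold, but all in the same direction, so it could not by itself make E-cadherin rise while vimentin falls. We can check its Ct at equal RNA input.

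So we can run this as planned. We transduce, sort on the constitutive GFP, expand, and start four separate TGF-β courses, refreshing medium every two to three days and passaging untreated cells alongside. At day 15 we confirm spindle morphology and the marker switch, then split at equal density. We refresh doxycycline once and harvest all arms at similar confluence at 60 hours, saving some lysate to confirm C/EBPα protein. We DNase-treat the RNA, since the construct's cDNA is also integrated in the genome.

For analysis, we calculate efficiency-corrected expression relative to the epithelial baseline and compare induced with uninduced cells on the log scale, paired within each experiment. We first verify EMT and C/EBPα induction. Higher E-cadherin with lower N-cadherin, vimentin, fibronectin and ZEB1 then supports a push towards an epithelial profile despite continuing TGF-β. Partial recovery is the likeliest positive result at 60 hours, so we report how much of the gap to baseline each marker closes. Claiming full reversion would need protein, junctional and behavioural evidence.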